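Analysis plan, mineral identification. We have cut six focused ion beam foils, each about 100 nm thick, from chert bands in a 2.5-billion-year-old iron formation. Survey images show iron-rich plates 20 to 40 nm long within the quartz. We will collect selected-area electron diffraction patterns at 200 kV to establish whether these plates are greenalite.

Minimizing dose is the natural first choice, but it preserves quartz reflections and double diffraction, which subtracting known quartz spots leaves behind. Because quartz amorphizes faster than greenalite, we will deliberately irradiate it. Dose thresholds are unmeasured, so an expendable grain comes first.

After recording textures and an initial pattern, we will illuminate the whole selected area at imaging intensity until a diffuse halo near 4 Å replaces the quartz spots. We will then index edge-on plates, requiring unmoved mineral spots, the 7.2 Å basal spacing and the roughly 23 Å superlattice.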